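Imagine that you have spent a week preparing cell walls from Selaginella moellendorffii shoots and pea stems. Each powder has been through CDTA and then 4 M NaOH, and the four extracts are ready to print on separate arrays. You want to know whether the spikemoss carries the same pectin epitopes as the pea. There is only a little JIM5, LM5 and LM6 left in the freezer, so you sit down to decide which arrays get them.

Most of you would choose CDTA for both plants, and you would come away thinking that spikemoss has hardly any pectin. But its homogalacturonan, galactan and arabinan epitopes largely stay put until the NaOH step. We do not know why. For the spikemoss, then, spend your antibodies on NaOH first, and add CDTA with what remains.

Now, someone will object that JIM5 likes partly esterified homogalacturonan, and that alkali removes the esters. Both statements are true, and JIM5 still detects homogalacturonan in these extracts. Keep it in. Borrow some LM19 as well, to catch unesterified chains that JIM5 might overlook.

Wherever you probe both extracts, take unsaturated spots from equal starting wall mass and divide the NaOH signal by the two signals added together. Do this in a small pilot for the pea too, and abandon an extract only if it reliably contributes next to nothing. That number is a share of signal. To claim that a wall is poor in pectin, you also need sugar measurements on the powder, both extracts and the residue.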